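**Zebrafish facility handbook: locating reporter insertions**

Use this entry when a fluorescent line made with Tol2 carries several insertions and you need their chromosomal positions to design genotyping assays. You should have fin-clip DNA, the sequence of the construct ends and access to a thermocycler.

1. Combine an outward construct primer with a walker ending in ten degenerate bases and a six-base palindrome. Tail both identically for later reamplification.
2. Anneal at 72°C for 20 cycles to enrich flanks linearly.
3. Allow just one to three cycles at 55–65°C. Adding more for yield builds background, which apparently stays scarce by requiring two rare walker events against a junction's one.
4. Dilute 25-fold and amplify with tail primer. Distinct bands should be real junctions.
5. Run single-primer controls and sequence clones, because support comes only from maize.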